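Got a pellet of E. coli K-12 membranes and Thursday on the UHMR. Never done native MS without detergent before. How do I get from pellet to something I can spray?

Make small vesicles. Thaw on ice, resuspend in 500 mM ammonium acetate at about pH 7.5, and wash twice at 100,000 g for an hour to remove salt and sucrose.

Homogenise at roughly 1 mg/mL protein. Use nitrogen cavitation if available (about 750 psi, 20 minutes on ice), which avoids heating. Otherwise probe sonicate on ice for about 2.5 minutes, 3 seconds on and 6 off, avoiding foam. Spin at 10,000 g for ten minutes and keep the supernatant. Rehearse beforehand, but prepare fresh on Thursday.

Dilute to about 0.3 mg/mL in the same buffer with 5% (v/v) final glycerol. Though usually removed, it stabilises these aggregation-prone vesicles and supercharges mildly, helping release complexes. That's a starting amount, so compare an aliquot without.

Start with 4 to 5 micrometre tips, 1.2 to 1.5 kV and a 300 °C capillary. Set in-source trapping near −160 V and HCD at 5 V, ramping trapping towards −300 V and then adding HCD only if needed.

Dilute if tips clog, and wash again if you only see a hump. Bring plenty of tips and ADH to check the spray.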